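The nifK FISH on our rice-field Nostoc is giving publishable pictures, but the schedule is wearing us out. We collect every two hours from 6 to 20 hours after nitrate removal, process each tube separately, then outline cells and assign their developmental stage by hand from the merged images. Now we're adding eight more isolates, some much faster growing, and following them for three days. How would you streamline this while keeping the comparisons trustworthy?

I'd cut the sampling first, by matching it to each isolate's development. Run a pilot using brightfield and Alcian blue at roughly 0, 6, 12, 24, 48 and 72 hours, then choose about five FISH times per isolate: zero, before, during and after heterocyst appearance, and 72 hours. Keep 24 hours as another shared point, and use three independent cultures. Staggering nitrate removal moves most collections into daytime, provided cultures are under continuous light. Start at matched growth phase and keep fast growers dilute to avoid self-shading.

Fix immediately, store in 70% ethanol at −20°C, and hybridize in batches on multiwell slides, after checking stored against fresh material once. Mix isolates and times across batches, each with a common reference sample and negative control.

Segment with Cellpose or ilastik, checking against a few hundred hand-scored cells per isolate. Assign stages with the nifK channel hidden, using morphology, envelope staining and pigment loss. Staging from merged images risks making the expression result circular. Compare isolates by both stage and elapsed time, treating cultures as the replicates.

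Before scaling up, check the probe match in every isolate. Newly finished heterocyst envelopes can exclude probes, so faster developers could falsely appear to switch nifK off. In ethanol-permeabilized Anabaena, heterocysts can go blank at around one day and label again by two, probably because aging envelopes get leakier. Your isolates may differ, so check heterocyst access with a 16S probe at each chosen time, fix a spare at 48 hours, and keep sampling past a blank.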